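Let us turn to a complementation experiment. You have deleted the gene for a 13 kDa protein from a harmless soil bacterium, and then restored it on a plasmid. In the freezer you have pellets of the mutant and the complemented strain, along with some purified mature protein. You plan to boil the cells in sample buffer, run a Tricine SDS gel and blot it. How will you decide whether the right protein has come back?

A quick comparison with the pure protein could make you call a successful rescue a failure. Lysate can hold a small protein back, so identical molecules finish at different heights. On your very first gel, therefore, include mutant lysate with purified protein added before the sample buffer. Run it beside pure protein, complemented lysate and plain mutant lysate, keeping cell loads equal. Your band should match the mixture and be missing from the plain mutant. We cannot assume a shift for every protein or gel, but the pure and mixed lanes will reveal yours.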